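What does it take for a virus to be noticed? One way of checking mosquito cells is to sequence the tiny RNA pieces that their defences make from invaders. Yet of two stocks carrying a densovirus, one may yield plenty and the other none, possibly because the cells process it differently.

The method needs both an infection and a particular response to it, so silence is ambiguous. The same ambiguity turns up far from virology.

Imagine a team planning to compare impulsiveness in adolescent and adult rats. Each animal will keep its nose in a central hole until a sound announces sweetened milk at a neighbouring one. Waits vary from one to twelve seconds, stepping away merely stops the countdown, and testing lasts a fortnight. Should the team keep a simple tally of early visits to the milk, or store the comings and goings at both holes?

The tally needs two things as well: a lapse, and a failure to correct it in time. Where two conditions must be met, cases meeting only one disappear, and the phenomenon looks rarer than it is.

A rat that jerks away and then pops its nose back is like the silently infected culture. It has jumped the gun, but the tally reads zero. If the ages differ mainly in such slips, which remains to be tested, the team could wrongly judge them equally restrained.

They should store everything, and count these cancelled starts as a principal measure alongside completed early visits. Cancelled starts cost little effort, occur several times as often, and can distinguish groups that otherwise look alike. Both should be reported per trial, with waits longer than a prechosen limit, say four seconds, analysed on their own so that easy trials don't wash out a difference.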